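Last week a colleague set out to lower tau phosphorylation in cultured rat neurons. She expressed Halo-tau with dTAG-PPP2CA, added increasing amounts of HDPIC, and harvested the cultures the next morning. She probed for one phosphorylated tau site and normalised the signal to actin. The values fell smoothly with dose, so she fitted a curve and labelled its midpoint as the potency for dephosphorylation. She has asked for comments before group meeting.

A phospho-specific band reports both how much protein is present and what fraction carries the phosphate. Actin cannot separate these. That matters here because chloroalkane bridges such as HDPIC can lower the amount of a Halo fusion as the dose rises, without detectably dephosphorylating it. Her curve could therefore describe loss of tau. Whether this fusion is affected has to be measured.

She should blot for total tau, then plot the whole tau smear over actin and phospho-tau over total tau. Next she should repeat the doses in neurons with matched levels of active phosphatase, the inactive H118Q mutant, or dTAG alone. Her label is justified only if the phospho-to-total ratio falls in a way that requires compound and active enzyme. Total tau fading in all three points to depletion by the compound.

If depletion is all she finds, she should try bromoTAG-tau with the non-covalent bridge BDPIC, beginning at 100 nM for two hours. This exchange lets PPP2CA work on TFEB, but tau would need the same controls again.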